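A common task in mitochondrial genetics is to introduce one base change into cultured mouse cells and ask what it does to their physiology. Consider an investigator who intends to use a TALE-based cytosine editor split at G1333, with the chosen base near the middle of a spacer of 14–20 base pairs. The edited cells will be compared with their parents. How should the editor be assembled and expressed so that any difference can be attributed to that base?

First identify the strand carrying the cytosine. Attach G1333-C to the TALE that binds the other strand, and G1333-N to its partner. In 3T3 cells this arrangement edits better than its reverse. My own suspicion is that the preference reflects how the rejoined enzyme sits against the helix.

Next, restrain expression. Two strongly expressed plasmids raise editing throughout the mitochondrial genome to between several and about fifteen times background, confounding the phenotype while the target sequence looks correct. Link the monomers with T2A, place the 3′K19 hammerhead ribozyme between the stop codon and polyadenylation signal, or do both. Either brings the mean close to background in transient transfections, and the combination reaches it. Target editing falls two- to threefold, but stable expression of a T2A-linked editor for four weeks or more usually makes up the loss.

Other cells may behave differently, so there compare both orientations after a week, then both expression levels against untreated cells. Resequence the whole mitochondrial genome after stable expression, and choose a line with high target editing and low mean and worst-site editing elsewhere.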